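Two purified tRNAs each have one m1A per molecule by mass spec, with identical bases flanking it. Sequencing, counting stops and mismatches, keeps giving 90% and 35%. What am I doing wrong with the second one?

Probably nothing. Reverse transcriptase sometimes reads through m1A and inserts the correct T, which you score as unmodified. How often depends on the enzyme and the site, even with identical flanking bases, possibly because of RNA structure. So two fully methylated tRNAs needn't give the same signal.

Two other causes are worth checking:

- You may be losing stops. At position 58, the short cDNAs easily disappear during cleanup or mapping, while another blocking modification can keep the enzyme from reaching position 9. Inspect coverage, relax length and mismatch filters, and count only reads that reach the site or stop immediately before it.
- Some m1A may have rearranged to m6A, which has the same mass but reads as A. Avoid hot alkaline steps, and check by nucleoside LC-MS, where they separate by retention time.

The quickest test is to extend an end-labelled primer on both tRNAs with the RT you used for the libraries, at normal and low dNTPs (say 500 and 10 µM). Strong stops in both conditions point to library preparation or analysis. If the second tRNA's stop rises at low dNTPs, read-through is the likely explanation. If it stays weak, check for m6A.

For percentages from sequencing, calibrate each tRNA by mixing it with its unmodified transcript in known proportions. A curve from short oligonucleotides may not transfer, even with matching sequence. Until then, trust the mass spec for stoichiometry.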